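To time an electron's hops between two halves of a molecule, chemists fit simulations to its magnetic resonance spectrum. One shortcut bundles unresolved proton interactions into a fixed line width. Hopping changes their contribution, however, so the shortcut can spoil the fit or inflate the rate. Detail that a model cannot express tends to reappear as error in something it can.

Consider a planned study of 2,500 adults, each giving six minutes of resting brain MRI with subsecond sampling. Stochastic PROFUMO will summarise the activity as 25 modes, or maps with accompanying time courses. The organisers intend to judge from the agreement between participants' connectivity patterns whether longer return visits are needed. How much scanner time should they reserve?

The booking depends on another bundle fixed in advance. Each broad brain network contains several signals, much as that line width contains several interactions, yet it receives just one time course. The estimated connections probably bear the cost, acquiring false links that differ among participants. The organisers could blame the resulting disagreement on brief scans and buy thousands of hours, although agreement at 25 modes stays poor even with an hour per person.

In large cohorts, asking stochastic PROFUMO for 100–150 modes makes connectivity sparser and far more similar across people without lengthening the scans. The broad networks remain, with overlapping modes added for their components. Before booking, the organisers should fit 100 and 150 alongside 25 and verify that the extra modes contain real signal. Classic PROFUMO can drop all but about 40, and a change of version alone may not fix that. Since agreement doesn't prove accuracy, they should also check that half-scans still identify individuals, and only then decide on return visits.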